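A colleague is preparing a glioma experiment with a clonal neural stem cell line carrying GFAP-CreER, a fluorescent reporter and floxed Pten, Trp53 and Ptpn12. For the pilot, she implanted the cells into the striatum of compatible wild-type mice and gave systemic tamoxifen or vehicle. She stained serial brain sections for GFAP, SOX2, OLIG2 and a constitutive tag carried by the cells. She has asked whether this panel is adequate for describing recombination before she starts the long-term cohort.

The panel is adequate. The reason to hesitate over this driver is that, in a mouse carrying it in the germline, it can recombine in a small proportion of skin endothelial cells. Those cells give no vascular lesions after Pten and Trp53 deletion, but removing Ptpn12 too can make angiosarcoma almost fully penetrant. The evidence is limited to one line, so other transgenic animals need their own mapping. That means adding CD31, especially in head, limb and perianal skin, locating vessels first, and counting the reporter-positive cells in their lining.

Her hosts are wild type. Their endothelium contains no CreER, no reporter and no floxed genes, so tamoxifen cannot cause recombination there, however widely it circulates. The graft is a neural clone and brings no donor skin vessels with it. She can complete the ordinary analysis.

1. Confirm that the pilot used the dose and timing intended for the cohort, since both affect recombination.
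2. Sample sections through the whole graft and the surrounding brain, using the constitutive tag to find cells that have migrated.
3. Divide reporter-positive tagged cells by all tagged cells in each mouse. This gives the induction efficiency.
4. Make the same count in vehicle recipients to measure recombination without tamoxifen.
5. Score GFAP, SOX2 and OLIG2 among the recombined cells, using confocal stacks where donor and host processes overlap. Summarize by animal, because sections from one graft are not independent.
6. Test dissected graft tissue by PCR for all three recombined alleles, since the reporter does not guarantee deletion at each locus.

If induction is sufficient and leak is acceptably low, she should start the cohort with the usual weight, neurological and general welfare checks. There is no need to delay it for a survey of skin vessels.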